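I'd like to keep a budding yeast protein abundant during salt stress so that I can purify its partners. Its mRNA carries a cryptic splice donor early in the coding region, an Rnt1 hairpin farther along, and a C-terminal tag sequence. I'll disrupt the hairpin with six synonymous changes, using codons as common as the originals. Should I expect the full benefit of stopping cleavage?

Rare codons are the usual fear with recoding, but your matched codon usage sets that aside. What catches my eye is that you are putting in new sequence as well as taking out a signal. A molecule spared from one fate accumulates fully only if the alteration doesn't qualify it for a second.

In your transcript, the cryptic donor is half of a splicing signal, and the six changes could provide the other half. If they do, some RNA will be spliced and probably degraded. Expect a gain in that case, but possibly a smaller one than blocking cleavage could deliver, by an amount nobody can predict. You might then decide that the hairpin was hardly worth removing.

A silent edit can trade cleavage for splicing-mediated decay, so check before scaling up. Read the recoded region with its flanks for new acceptor motifs, particularly after pyrimidine runs, and pick other codons if needed. Compare full-length RNA and protein with those from a small in-frame deletion at the hairpin tip, after confirming that the shortened protein works. If the recoded strain falls short, disable the donor in it and in the unedited gene. Recovery to the deletion's level, with little effect of the donor change alone, would point to added splicing. Purify from an allele that RT-PCR shows to be free of new junctions.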